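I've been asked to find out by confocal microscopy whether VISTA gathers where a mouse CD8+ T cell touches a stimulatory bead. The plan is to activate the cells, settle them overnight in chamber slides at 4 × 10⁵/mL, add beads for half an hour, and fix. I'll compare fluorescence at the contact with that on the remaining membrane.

Well-spaced cells make good pictures, but that overnight step could leave me nothing to photograph. In 96-well plates, these cells lose surface VISTA within a day of dilution below roughly 3 × 10⁶/mL, whereas crowded ones hold it for three days or more. It isn't established for chamber slides, but I should plan for it.

I'll leave the cells in 96-well plates at 3 × 10⁶ live cells/mL and spread them out only when the beads are ready. Because the medium might carry the effect, feeds will be partial, each followed by a stain the next day. Just before transfer, I'll confirm VISTA by flow with a viability dye and isotype control.

No period after dilution is established as safe, so I'll pilot the slides with one positive batch, leaving part dense in its own medium. I'll compare intensity above background at my fixation time and at 24 hours. A fading reference sends me back to the stain, activation and splitting history. With a bright reference, I'll adopt only a slide schedule that matches it, and otherwise add beads and fix in the dense wells before mounting.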